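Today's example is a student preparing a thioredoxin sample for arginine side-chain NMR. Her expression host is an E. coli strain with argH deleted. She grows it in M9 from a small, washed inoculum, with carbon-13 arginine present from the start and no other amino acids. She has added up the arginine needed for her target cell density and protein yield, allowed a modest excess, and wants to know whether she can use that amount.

Recall when this sort of arithmetic lets us down. Ordinary E. coli can make unlabeled arginine, and feedback inhibition does not guarantee that a calculated dose will displace it. In those cells, incorporation is sigmoidal, low up to about 40 mg/L and above 85% at 80–120 mg/L, although laboratories do not all agree and you should check your own system.

Now look at her host. The argH gene encodes the last enzyme of arginine synthesis. Without it, the cells make none, so virtually every arginine in her protein must come from the bottle. She has no reason to import a threshold from ordinary strains.

So she goes ahead with her calculation. She multiplies the expected new cell mass by its arginine content, adds the arginine in the product, and includes her excess. For the hydrochloride, she multiplies by 1.2. If she runs short, growth and yield will suffer, but the protein will still be labeled. She confirms that the strain fails to grow without arginine, checks her first HSQC against unlabeled protein, and carries on.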